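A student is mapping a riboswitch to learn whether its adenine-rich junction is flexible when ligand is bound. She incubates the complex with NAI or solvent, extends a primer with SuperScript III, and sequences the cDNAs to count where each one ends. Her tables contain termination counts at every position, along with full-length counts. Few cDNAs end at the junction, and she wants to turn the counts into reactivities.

An adduct halts the enzyme just before the modified nucleotide, so assign each stop to that nucleotide, i. Only enzymes that get that far can stop there. If n(i) cDNAs stop at i and m(i) continue beyond it, the stopping probability is p(i) = n(i) / [n(i) + m(i)].

To pass i, the enzyme must escape both a natural stop and an adduct stop. Treating these as independent gives 1 − p(treated) = [1 − p(control)] × (1 − r), where r is the reactivity. Therefore, r = [p(treated) − p(control)] / [1 − p(control)].

Putting every r on one scale assumes that no base is badly underreported. That can fail when NAI adducts are counted as TGIRT-III mutations, where adenine may show the smallest increase even when unpaired. Her signal, however, consists of terminations, and flexible adenines respond strongly to NAI in such assays.

She should therefore use one normalization factor and keep the adenines. Given adequate coverage, low r across the junction indicates that it is constrained, whether by pairing or by other contacts.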